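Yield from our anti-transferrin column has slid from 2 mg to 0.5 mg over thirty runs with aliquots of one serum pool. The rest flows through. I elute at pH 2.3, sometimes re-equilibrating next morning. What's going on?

You are most likely denaturing the immobilised antibody with acid. A few minutes at pH 2.3 costs a little activity each cycle, and leaving it overnight costs far more. With the same serum pool and the missing transferrin in the flow-through, the column has lost about three quarters of its working capacity, probably for good.

Two other causes could be contributing:

- Fouling by lipid, precipitated protein or uneluted transferrin can block sites, often with slower flow or discoloured resin. Wash with five column volumes each of 1 M NaCl and 0.1% nonionic detergent, then do a brief blank elution and neutralise. If capacity returns, fouling was part of it.
- Antibody may be leaching, particularly from CNBr-coupled resin. Blot saved eluates with a secondary against the antibody's host species, cross-adsorbed against human IgG. Substantial leakage calls for a more stable linkage, such as NHS coupling.

Your run records are the quickest check, because larger drops after the overnight delays would point straight to acid. If one cleaning doesn't help, make a fresh column and change the routine:

- Try 0.1 M glycine at pH 3.0, going lower only if recovery requires it, and keep acid contact to about ten minutes.
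- Re-equilibrate immediately with about ten column volumes of PBS, confirming that the outflow is neutral.
- Collect into roughly a tenth volume of 1 M Tris pH 8.5 to protect the transferrin.
- Spin the serum, dilute it about fivefold and filter before loading.
- Store the column at 4 °C in PBS with 0.02% azide.

If the antibody only releases at pH 2.3, try 3 M magnesium chloride instead, with Tris-buffered saline before and after to avoid phosphate precipitation.

Meanwhile, load a quarter as much serum per run and reload your saved flow-through. Acid also strips iron from transferrin, so you will need to add it back if you want the holo form.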